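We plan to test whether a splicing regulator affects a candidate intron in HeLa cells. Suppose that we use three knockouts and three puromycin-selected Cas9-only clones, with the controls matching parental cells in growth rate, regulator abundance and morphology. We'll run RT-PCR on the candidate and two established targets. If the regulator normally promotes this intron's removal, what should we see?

You are measuring from a processed control, and those can hide an effect when they already resemble the test sample. An empty bacterial reporter, for instance, can read high enough to make a weak promoter seem silent. The equivalent in knockout work is a selected clone that still shows a band but has far less protein than its parent, leaving little for deletion to remove.

That depends on a shortfall, and your controls have parental abundance. Your comparison spans the whole range from normal to none.

Expect a lower spliced fraction in the knockouts, with the established targets responding too. Run it as planned, calculating spliced/(spliced + unspliced) and treating each clone as a replicate.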